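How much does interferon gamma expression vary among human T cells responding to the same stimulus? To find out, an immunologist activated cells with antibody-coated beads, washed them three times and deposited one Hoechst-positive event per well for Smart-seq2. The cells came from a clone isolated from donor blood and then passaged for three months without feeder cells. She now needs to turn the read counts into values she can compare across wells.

Reads arise by sampling all the messenger RNA delivered in a sorted drop. With fresh blood, surviving red cells often share that drop, and their globin must be scored and modelled. Months of passaging leave none, so here the drop's cellular RNA belongs to the T cell.

A gene's expected count is then Np, where N is the well's total and p is that gene's share. Solving for p gives count divided by N. Compute log(1,000,000 × count/N + 1) after ordinary quality control, and compare wells without a globin adjustment.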